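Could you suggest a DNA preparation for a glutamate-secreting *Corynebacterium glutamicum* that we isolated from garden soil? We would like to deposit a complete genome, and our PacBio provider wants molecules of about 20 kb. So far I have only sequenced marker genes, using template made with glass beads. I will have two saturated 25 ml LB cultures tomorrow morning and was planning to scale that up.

Put the beads aside, as they can leave you with 2–8 kb pieces. Detergent by itself is unlikely to open these cells, so combine it with Zymolyase. Your isolate has no yeast glucan, but the reagent's accompanying protease may help loosen its envelope.

Pellet both cultures at 4,000 × g for 5 minutes. Give each 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS and 2% (v/v) apiece of Triton X-100 and Tween-80. Put 30 units of Zymolyase 100T into one. The other is your control, since the evidence comes from one isolate and the mechanism remains unconfirmed.

Warm both to 50°C for 30 minutes, then leave them at 37°C for 3 hours, tilting occasionally. The enzyme tube should turn syrupy. Clean up with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips. Send the DNA once fluorometry shows enough and a low-percentage gel shows roughly 20 kb, bearing in mind that reads may be shorter.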